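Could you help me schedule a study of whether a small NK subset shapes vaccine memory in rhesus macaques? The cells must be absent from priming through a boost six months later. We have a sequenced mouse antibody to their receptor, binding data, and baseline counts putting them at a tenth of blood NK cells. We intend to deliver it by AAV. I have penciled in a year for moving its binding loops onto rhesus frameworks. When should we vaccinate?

You may be able to vaccinate much sooner, because unchanged mouse variable domains can support about nine months of depletion without immunosuppression. Expectations of rapid rejection come largely from HIV antibodies, whose heavy somatic mutation correlates with anti-drug antibodies (ADA). Grafting could cost you both affinity and a year, so pilot a plain chimera first.

1. Fuse the mouse variable domains to rhesus constant regions, using IgG1 with the half-life-extending LS substitutions and a C-terminal heavy-chain tag.
2. Use a CMV enhancer/chicken beta-actin promoter, furin-P2A between chains, and three miR-142 target sites in the 3′ untranslated region. Confirm expression and binding.
3. Choose AAV9-seronegative animals whose receptor allotypes all bind.
4. Inject AAV9 at 3 × 10^12 genome copies/kg across six intramuscular sites.

Provisionally prime at three months, when antibody levels should have settled, after checking for tag-coated survivors. Expect roughly a tenth of lymph node targets to remain. Revisit grafting if ADA climbs while antibody collapses and cells return.

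Support comes from one antibody in SIV-infected animals, so confirm that depletion spans your boost interval in uninfected pilot animals.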